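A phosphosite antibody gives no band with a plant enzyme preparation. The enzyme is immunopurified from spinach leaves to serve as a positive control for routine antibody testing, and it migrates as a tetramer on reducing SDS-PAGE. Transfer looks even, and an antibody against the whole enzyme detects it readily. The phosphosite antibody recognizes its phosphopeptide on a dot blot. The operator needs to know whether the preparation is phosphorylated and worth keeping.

The usual response is to load more and discard the batch if the band stays blank. This assumes that the site is exposed, whereas an SDS-resistant tetramer may shield it on the membrane and still bind other antibodies. Test the separated subunits first.

1. Set aside one of several equal aliquots for normal sample preparation.
2. Dissociate the remainder by extended incubation in reducing 2× SDS loading buffer. Exploratory times are 5, 15, 30 and 60 minutes at 95°C. If the enzyme breaks down or aggregates, use less heat for longer.
3. Blot for total enzyme. Accept the gentlest condition that removes nearly all tetramer with an accompanying gain in monomer.
4. Probe normal and dissociated aliquots in adjacent lanes with both antibodies.

Phosphosite signal that appears with the released monomer points to masking. Check that it is phosphatase-sensitive, particularly as support for this effect is sparse and comes from animal kinases. A continued blank counts only with successful dissociation and a detectable phosphorylated control. Do not use this treatment for heat-labile modifications, such as phosphohistidine, or reductant-sensitive ones.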